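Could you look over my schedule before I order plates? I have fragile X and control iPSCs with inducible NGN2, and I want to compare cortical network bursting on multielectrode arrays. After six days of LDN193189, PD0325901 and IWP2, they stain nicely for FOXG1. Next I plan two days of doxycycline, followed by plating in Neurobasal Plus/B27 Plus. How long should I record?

Your bursts will come from whatever neurons the cells become after plating, and their regional identity is still adjustable then. Going directly into Plus drives posterior genes such as HOXA1 up and TBR1 down, despite good FOXG1 beforehand. The wells would still fire, so change the medium before worrying about duration.

Keep your patterning ahead of doxycycline, as planned. Then plate in ordinary Neurobasal with B27 minus vitamin A, adding your maturation factors, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Refresh 70% two days later. On the fifth day, give 1 µg/mL mitomycin C for an hour, then replace everything with retinoid-free medium containing 100 nM RO4929097. **Introduce Plus only on the seventh day**, when it boosts activity while largely sparing identity.

At two weeks, look for FOXG1 and TBR1 in about four fifths of cells. Few lines have been tested, so check both genotypes in spare wells given Plus immediately, late or never. Record for at least seven weeks, since five may miss the plateau.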